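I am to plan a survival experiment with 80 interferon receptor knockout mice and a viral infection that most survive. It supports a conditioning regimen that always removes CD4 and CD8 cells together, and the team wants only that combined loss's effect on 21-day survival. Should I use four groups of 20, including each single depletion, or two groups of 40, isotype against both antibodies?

Removing two interacting parts at once makes me pause, because losing the second can cancel the harm of losing the first. In a gene's enhancer, destroying sites that block a repressor silences expression, and destroying the repressor's sites too brings it back. Similarly, doubly depleted mice can survive better than singly depleted ones. Models disagree on that, so anyone asking whether either subset matters should check all four groups, plus recovery and late clearance.

But the error requires drawing a conclusion about single losses, and this regimen always removes both. Even if a reversal exists in our mice, it cannot change the quantity I have been asked for. Single depletions would just halve the animals in the relevant comparison.

I'll run two groups of 40, compare them by log-rank test, and report the survival difference, with its confidence interval, as the net effect of losing both subsets.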